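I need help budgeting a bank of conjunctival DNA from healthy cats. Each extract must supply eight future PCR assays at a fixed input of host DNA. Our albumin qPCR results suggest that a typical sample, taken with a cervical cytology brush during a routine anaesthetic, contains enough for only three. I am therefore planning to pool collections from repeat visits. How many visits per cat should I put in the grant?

Change the collector before budgeting repeat visits, because one may suffice. Small flocked swabs can yield roughly five times as much host DNA from healthy feline conjunctiva. A brush's harder scrape does not ensure that more material is retained and released into the extract.

That advantage may vary with your products, so pilot both devices in randomly assigned opposite eyes, using identical extraction. Convert Ct to total copies with your standard curve, then divide by the copies needed per assay. Budget one visit if nearly all swab extracts cover eight assays.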